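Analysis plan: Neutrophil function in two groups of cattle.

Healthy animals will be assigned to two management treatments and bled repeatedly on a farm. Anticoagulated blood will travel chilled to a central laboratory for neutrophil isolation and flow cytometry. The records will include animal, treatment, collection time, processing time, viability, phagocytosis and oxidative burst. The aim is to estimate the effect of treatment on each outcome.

A quick comparison of group means could attribute deterioration in the tube to the animals or their treatment. Refrigerated neutrophils lose viability and burst activity by about six hours, and a third or so are apoptotic by twelve. Neither ACD nor EDTA prevents this.

1. Isolation will begin within three hours of each batch's first collection. We will deduct packing, transport, handover and contingency time to set the bleeding window, and book couriers accordingly.
2. Delay will be calculated as isolation start minus collection time and balanced between treatments, since phagocytosis can shift even within three hours.
3. Viability will equal neutrophils negative for both annexin V and propidium iodide divided by all neutrophils, identified by a granulocyte marker. Scatter gates will remove only debris, so dying cells are counted.
4. Assay glucose will be fixed and reported, because it raises burst.
5. Outcomes will be plotted against delay, with late tubes flagged, before treatments are compared.

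The cutoff has limited evidence behind it. Before starting, we will process paired tubes immediately and at the maximum planned delay, and count how many preparations reach 80% viability.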